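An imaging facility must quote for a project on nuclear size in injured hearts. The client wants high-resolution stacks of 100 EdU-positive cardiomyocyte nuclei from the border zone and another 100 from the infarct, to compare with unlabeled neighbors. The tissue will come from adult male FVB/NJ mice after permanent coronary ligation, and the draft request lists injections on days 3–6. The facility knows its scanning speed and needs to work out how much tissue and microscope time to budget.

The budget follows from how a nucleus becomes labeled.

1. An injection marks only nuclei replicating shortly afterward. The labeled fraction p therefore reflects activity on the dosing days, and a later harvest cannot recover synthesis that was missed.
2. Cardiomyocyte activity in these animals is highest around days 12–15. There, p is about 0.005 in the border and 0.02 in the infarct. During week one, it is roughly a tenth as large or smaller.
3. Screening N nuclei yields k = Np positives on average, so N = k/p. Finding 100 takes about 20,000 border or 5,000 infarct nuclei at the peak. The draft schedule would demand around 200,000 and 50,000, possibly many more. The quote should therefore specify 200 µg EdU intraperitoneally each day from day 12 through 15, with harvest on day 17.
4. Since p is tiny, a few misidentified interstitial nuclei would contaminate the set. Take five sections 500 µm apart from the ligature onward, apply a Tnnt2 intronic RNAscope probe, preferably with 20 pairs, and then develop the EdU. Estimate p in each zone as double-positive nuclei divided by all probe-positive nuclei.
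5. If one heart supplies m scorable nuclei in a zone, that zone needs N/m hearts. Use the larger requirement, with enough animals to serve as replicates. At s nuclei per hour, screening each zone takes N/s hours, plus time for the stacks.
6. Rare counts vary by about 1/√k, or 10% here, so add a margin, with more for variation among mice.

The peak dates are only loosely established. Check p in the first hearts before fixing the price, confirming labeled interstitial cells and nearly blank sham and remote cardiomyocytes. If yield is poor, pilot four-day windows across three weeks at constant dose and harvest delay. The collected nuclei will have synthesized DNA, but they need not have divided.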